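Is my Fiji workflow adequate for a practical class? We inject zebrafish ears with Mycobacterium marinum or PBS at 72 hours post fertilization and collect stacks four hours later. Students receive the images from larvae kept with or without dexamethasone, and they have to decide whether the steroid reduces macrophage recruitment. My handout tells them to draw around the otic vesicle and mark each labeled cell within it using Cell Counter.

**Accepted answer:** Most people would start by counting within the vesicle wall, and for your class that is correct. That boundary becomes a problem in four-day larvae, whose macrophages enter less easily and congregate around the ear, so the nearby tissue has to be included. Yours were injected at three days, when an interior count at four hours can reveal impaired recruitment.

Keep the handout. Have students count each cell once through the stack, subtract the PBS average from the infected average for each treatment, and compare the net values with and without dexamethasone.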